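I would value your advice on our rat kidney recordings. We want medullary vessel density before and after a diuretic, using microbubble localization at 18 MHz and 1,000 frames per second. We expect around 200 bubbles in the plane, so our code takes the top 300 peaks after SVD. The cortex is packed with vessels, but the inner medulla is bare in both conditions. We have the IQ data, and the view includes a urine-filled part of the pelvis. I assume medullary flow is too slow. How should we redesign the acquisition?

Hold off on redesigning it, because taking the top 300 peaks could produce this picture by itself. Those peaks include tissue residue and noise, which, together with bright cortical bubbles, probably displace the weaker medullary echoes. Having 100 spare places is no protection.

First, see whether frames reach 300. If they do, reconstruct one recording with that restriction lifted and no other change. Look for orderly medullary bundles that stand above the scatter in the urine. Their appearance would mean that the vessels were recorded all along. The evidence behind this advice is slim and comes from the eye, so this check is essential in kidney.

The unrestricted map will be contaminated by false localizations. Build the one you measure as follows.

1. Align the frames by phase correlation.
2. Run SVD on blocks of about 800 frames, cutting at the first inflection of the singular value curve.
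3. Add a temporal high-pass filter only if tissue remains. It suppresses axial speeds below v = c × cutoff / (2 × transmit frequency), with c about 1,540 m/s. A typical 50 Hz cutoff gives you about 2 mm/s, so go lower for the medulla.
4. Calculate the standard deviation of intensity in the urine and subtract it across the dataset. The region must be free of vessels and have noise representative of the medulla.
5. Split the data by the sign of temporal frequency to process approaching and receding flow separately.
6. Localize with a Gaussian point spread function, trying 3 × 3 pixels first and comparing other sizes. Leave no ceiling that frames regularly hit.
7. Pair detections by optimal assignment and require 10 or more consecutive frames per track.

Treat both conditions identically. You want almost no tracks in the urine, distinct renal zones and believable counts. If the medulla is still bare, call it not reconstructed with these settings, and then examine filter losses, plane, sensitivity and actual perfusion.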